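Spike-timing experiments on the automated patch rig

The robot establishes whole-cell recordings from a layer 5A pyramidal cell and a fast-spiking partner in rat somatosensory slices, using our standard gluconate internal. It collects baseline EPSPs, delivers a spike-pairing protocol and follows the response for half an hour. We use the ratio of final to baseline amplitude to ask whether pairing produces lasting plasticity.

1. Log both break-ins separately. Presynaptic dialysis alone appears to raise release here, even without chelator. EPSPs can nearly double in 20–30 minutes, so immediate pairing could produce apparent potentiation or hide depression.

2. Run 50-minute controls without induction, giving test spike pairs every 7–10 seconds. Rising amplitudes with falling failures and paired-pulse ratio suggest increased release. Do not substitute layer 2/3 controls, because that connection stays stable.

3. Replace one partner at a time, since postsynaptic changes can also affect those measures. After holding the interneuron for at least 45 minutes, patch a fresh connected pyramidal cell. Separately, retain the pyramidal cell and replace the interneuron. The replacement that restarts growth marks the likely source. Existing evidence, though modest, points to the pyramidal cell.

4. Once this is confirmed, program a 30-minute delay from pyramidal break-in, followed by 50–100 flat baseline sweeps. This separates drift from the effect of pairing.

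5. Reject access resistance changes above 15%, which can distort responses.

6. Report early and plateau amplitudes separately, because induction now acts on an already altered synapse.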